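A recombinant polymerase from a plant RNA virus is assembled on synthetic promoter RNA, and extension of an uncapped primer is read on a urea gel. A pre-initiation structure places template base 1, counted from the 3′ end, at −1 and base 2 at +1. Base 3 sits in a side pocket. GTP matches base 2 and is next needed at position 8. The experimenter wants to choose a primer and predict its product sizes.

A band appears only if the primer seats productively. In free solution, each added pair generally stabilises a duplex. Here the protein offers bases 1 and 2 and hides base 3, so a third match can leave the primer's end poorly placed.

The +1 site is also where incoming nucleotides bind. Without GTP, no matching nucleotide contests base 2, and even a poorly placed primer may occasionally extend. With GTP, that primer probably loses the site. Bound GTP need not start a chain of its own, so the lane can simply go blank. The procedure follows from this.

1. End the primer opposite the +1 base, which means two matches here. For comparison, make the same primer with a third matching base appended.

2. Run both without GTP. This template permits copying through position 7, but a band here cannot validate either primer, because the likely competitor is absent.

3. Add GTP, making sure the series finishes with all four NTPs. A usable primer gives longer products. If its product vanishes, reduce the overlap. This is the deciding test.

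4. Using a labelled NTP, run one reaction without primer and another with a dinucleotide complementary to bases 1 and 2. Dinucleotide extension shows that the enzyme is active even if the unprimed lane is empty.

5. Verify the register. A primer of length P covers k template bases, so copying through position n adds n − k residues, giving L = P + n − k. An 11-mer with two matches gives 11 + 7 − 2 = 16 without GTP. The 12-mer with three matches also gives 16. Misincorporation may add bands about two nucleotides longer.

The competition has not been measured directly, and support comes from qualitative work on one enzyme. A different template seating changes the best overlap, sliding may relax the restriction, and long preannealed duplexes fall outside the argument.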